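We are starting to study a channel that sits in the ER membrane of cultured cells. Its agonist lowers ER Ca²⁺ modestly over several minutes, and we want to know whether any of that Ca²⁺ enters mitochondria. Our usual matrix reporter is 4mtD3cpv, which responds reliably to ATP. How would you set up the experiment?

I would begin with mito-R-GECO1. Gradual release gives SERCA time to recapture Ca²⁺, so the matrix may rise only slightly above 0.1 µM. A probe with a reported Kd near 0.14 µM is better placed to catch that than 4mtD3cpv, at roughly 0.6 µM. Your reporter could pass every ATP test and still give a false negative.

Two days after transfection, move the cells into Ca²⁺-free buffer with 1 mM EGTA and take a frame every 5 seconds. Establish baseline fluorescence, F₀, add agonist during acquisition, and finish several minutes later with 1 µM ionomycin. Compare background-corrected (F − F₀)/F₀ with vehicle, and count responding cells.

Let your ER measurements set the dose. Intracellular TRPV1, for instance, may require around 10 µM resiniferatoxin. Capture the onset, since with that agonist an initial matrix increase turns into a decrease within half an hour.

Confirm any response with a blocker or knockdown, and exclude matrix alkalinization, which brightens this probe. Its advantage has not been established across channels, so compare it with your usual reporter in your own cells.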